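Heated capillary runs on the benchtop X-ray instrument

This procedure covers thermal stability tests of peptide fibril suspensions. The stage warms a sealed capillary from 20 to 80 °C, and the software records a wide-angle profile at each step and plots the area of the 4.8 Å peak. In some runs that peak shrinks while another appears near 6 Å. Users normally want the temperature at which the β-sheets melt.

1. Do not report the disappearance of the 4.8 Å peak as melting. Fibrils can retain β-sheets in a packing that gives no reflection there.

2. Inspect every full profile, converting peaks with d = 2π/q. A new spacing near 6 Å may be sheet stacking, even though it lies below the usual 8–12 Å.

3. Run amide I infrared spectroscopy through the same heating schedule, because this is the deciding measurement. Use D₂O, remove interfering trifluoroacetate, and match concentration, acidity, counterion and age. A strong, narrow band near 1620 cm⁻¹ supports surviving sheets, so base melting on its loss.

4. Check heated material by small-angle scattering and cryo-electron microscopy. Fibrils together with the infrared band justify reporting differently packed β-sheets. If the band is absent, consider other conformations, since a 6 Å peak alone proves no β-structure.

5. With wide-angle data only, record "packing change, possibly sheet stacking, β-sheets not excluded." Keep stacking tentative, because the evidence covers few peptide families and testing it requires diffraction from aligned samples.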